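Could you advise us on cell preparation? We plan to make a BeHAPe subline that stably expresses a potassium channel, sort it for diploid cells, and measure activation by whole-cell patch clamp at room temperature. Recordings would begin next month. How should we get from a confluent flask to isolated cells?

Most people would worry that haploid-derived cells are too small to patch, but your diploid sort covers that.

Look instead at the change of surroundings just before measurement. Living cells react to being moved, and the reaction passes for their nature. Cultured APOE3 astrocytes, for example, give larger calcium signals within minutes of leaving serum, probably because they lose lipoproteins. Here, dispersal could make a usable subline seem unpatchable.

BeHAPe cells bleb and resist sealing after fresh medium or pipetting shear. Suspect the same of your subline, and inspect its membranes in a pilot. Start conditioned medium now: hold a confluent culture for another week, then filter its medium at 0.22 µm. The day before recording, lift with Versene, resuspend in that medium, and pass through 10 µm mesh with minimal pipetting. Plate sparsely in the same medium, and finish each dish within about 30 minutes in bath solution.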